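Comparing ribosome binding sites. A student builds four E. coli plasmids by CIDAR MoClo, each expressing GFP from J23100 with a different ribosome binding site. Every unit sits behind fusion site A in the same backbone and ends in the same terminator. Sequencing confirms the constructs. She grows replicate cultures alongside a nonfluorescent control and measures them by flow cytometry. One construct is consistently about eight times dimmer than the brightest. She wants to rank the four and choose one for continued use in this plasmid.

Data like these arise because each cell's fluorescence combines autofluorescence with GFP, whose level depends on transcription, translation and dilution by growth. Attributing a difference to one part requires the others to be held constant.

With short promoters, that condition can fail when constructs have different assembly scars upstream of the -35 box. RNA polymerase contacts this region, so a change of position or vector can shift expression tenfold or more. Here, however, every promoter sits behind site A in the same backbone, and the chosen construct will stay there. The upstream DNA is identical and cannot explain the difference. There is no reason to add or screen spacers.

The ordinary analysis therefore applies. The student should gate all samples alike, take each culture's geometric mean fluorescence, and subtract the value for the nonfluorescent control. She should then average the replicates, report their spread, and express each construct relative to the brightest. She can attribute the differences to the ribosome binding sites, as they perform with this gene, and choose the one nearest the level she needs.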